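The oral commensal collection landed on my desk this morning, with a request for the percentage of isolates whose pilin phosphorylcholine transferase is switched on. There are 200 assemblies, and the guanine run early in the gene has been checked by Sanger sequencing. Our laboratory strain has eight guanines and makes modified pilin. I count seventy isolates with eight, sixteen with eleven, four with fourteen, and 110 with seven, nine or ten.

What can I actually claim from these lengths? The seventy eights are predicted ON, once I have checked that the rest of the gene matches. The 110 early frameshifts are OFF.

My instinct is to add the other twenty to the positives, since they are three or six bases longer. But that means one or two more glycines, and even one can eliminate detectable modification. That knowledge rests on a single enzyme, with no established mechanism, so I cannot declare them dead either. They get "yes" under frame and "unresolved" under function. Today's answer is therefore 70/200 to 90/200, or 35% to 45%.

The elevens account for most of that gap, so I will test them first and the fourteens afterwards. For each length I need several independent isolates, with the laboratory strain and a frameshifted isolate as controls. I will blot denatured samples so that neighbouring sugars do not mask the target, probe for pilin in case it has switched off, and resequence the run from the same cultures. A length gets its call only when its isolates agree.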